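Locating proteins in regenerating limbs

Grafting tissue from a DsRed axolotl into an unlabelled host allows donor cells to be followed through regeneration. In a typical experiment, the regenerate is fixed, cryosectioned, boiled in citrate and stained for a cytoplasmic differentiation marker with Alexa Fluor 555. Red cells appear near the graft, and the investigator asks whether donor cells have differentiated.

These images leave the question open. Heat that extinguishes GFP may spare DsRed and YFP, and so may lithium borohydride bleaching. Because DsRed overlaps 555 dyes, a donor cell containing no marker at all can look strongly stained.

Before assigning dyes, photograph an unstained grafted section, carry out the full retrieval, and photograph it again at the exposure intended for antibodies. Compare it with identically treated non-transgenic tissue. The red channel becomes available only when the two treated samples are equally dim. Otherwise, devote it to tracing donor cells throughout the experiment and detect the marker with a far-red dye.

A donor cell counts as positive when it shows far-red labelling that is absent from grafted sections processed without primary antibody. Omitting the primary on ungrafted tissue is insufficient, since that tissue has no DsRed to reveal.

Reporter survival is described qualitatively for a few larval zebrafish retinal lines, and laboratories disagree about it. Each new tissue and fixation therefore requires its own unstained comparison.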